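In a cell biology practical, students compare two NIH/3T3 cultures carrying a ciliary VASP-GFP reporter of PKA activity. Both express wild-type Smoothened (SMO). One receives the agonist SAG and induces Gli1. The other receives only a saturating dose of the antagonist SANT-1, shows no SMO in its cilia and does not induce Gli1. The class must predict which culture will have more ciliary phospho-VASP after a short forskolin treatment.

1. The usual approach predicts high phospho-VASP wherever Gli1 stays off. What is its flaw?

It overlooks mutant SMO that suppresses the reporter without activating transcription. Agonist-treated W622A/R632A/R633A does so, while A635S, built to make the pseudosubstrate a substrate, suppresses less well. With mutants, each readout must be predicted and measured in its own right.

2. Does that concern change the prediction here?

It does not. The SMO is wild type, and in the second culture it is held inactive and outside cilia. No stimulated mutant is present to retain part of its function. The ordinary reasoning applies, so the SANT-1 culture should have the higher signal.

3. How should the class make the comparison?

They should give forskolin for 15 minutes, trying 100 nM first and avoiding saturation, then fix and stain. For each cilium, they subtract nearby background from both channels and divide phospho-VASP by GFP, then compare means from independent cultures. Because the reporter's track record is short and differs among labs, they should check that H89 blocks the forskolin response and that SAG lowers it relative to vehicle.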